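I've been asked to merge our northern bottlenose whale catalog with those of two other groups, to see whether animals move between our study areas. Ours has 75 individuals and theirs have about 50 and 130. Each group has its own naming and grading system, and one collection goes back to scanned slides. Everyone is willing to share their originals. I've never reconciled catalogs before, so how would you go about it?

I'd regrade all three collections from the originals under one protocol, then compare them by eye. That means about 20,000 pairs per side, which is manageable once sorted by mark type.

- Agree on data use, authorship and match criteria first.
- Score photo quality separately from distinctiveness, calibrating graders on about 50 shared images. Rescan poor scans at around 4,000 dpi.
- Remove duplicates within each catalog, then select each whale's best left and right views, plus the melon where available.
- Have two people match independently, relying on notches and using scars as support. Compare the slides with neighboring mark categories too, since fins gain notches over time.
- Have a third experienced matcher confirm every match, leaving doubtful ones out of the analysis.
- Give each whale a new master number, linked to all its original names, dates and positions.

Software such as Happywhale can help rank candidates if the catalogs keep growing, but test it on known matches first. Slipping a few known resightings into the manual comparison likewise shows how many your matchers miss.

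When reporting movements, give the years covered and the number of well-marked whales in each area. With small catalogs, especially from different decades, finding no matches is weak evidence of separation.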